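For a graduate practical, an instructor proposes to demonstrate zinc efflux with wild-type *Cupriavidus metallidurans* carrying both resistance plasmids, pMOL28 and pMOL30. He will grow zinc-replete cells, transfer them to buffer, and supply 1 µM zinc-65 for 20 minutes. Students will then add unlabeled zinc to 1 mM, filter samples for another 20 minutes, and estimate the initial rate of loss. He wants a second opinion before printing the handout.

Keep the 1 mM chase and the rest of the plan. The concentration deserves a moment's thought only because a strong chase can slow label loss in a different strain of this species. Zinc-replete cells without the resistance plasmids, assayed in buffer, have an initial net efflux some 40% lower at 1 mM than at 0.1 mM, and 0.1 mM is the right choice for them.

His cells carry both plasmids. That strain is highly resistant and shows no slowdown at 1 mM, so there is nothing to correct. Nor is a weaker chase automatically safer. When the resistant strain has been grown in 0.1 mM zinc, it shows efflux under a 1 mM chase but none that is detectable under 0.1 mM.

The students should take a sample just before the addition, express later counts as fractions of that value, and fit the early part of the curve. Their answer will be a net efflux rate at 1 mM zinc. The handout can go to the printer with the dose unchanged.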